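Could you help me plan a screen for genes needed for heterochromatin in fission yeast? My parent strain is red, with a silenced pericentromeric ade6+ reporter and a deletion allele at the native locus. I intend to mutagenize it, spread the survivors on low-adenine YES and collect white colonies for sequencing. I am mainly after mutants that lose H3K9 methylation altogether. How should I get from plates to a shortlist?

Set your picking color from a methyltransferase mutant carrying your own ade6 allele. Complete loss of H3K9 methylation gives pink colonies in a deletion background, although it gives faint pink to nearly white ones with a missense allele. Collecting only whites would throw away the mutants you want.

1. Confirm the allele and check the shades, since results differ between labs. The effect is known for otr1R(SphI)::ade6+ with ade6-DN/N versus ade6-m210. Streak the parent, a matched clr4∆ and a native ade6+ strain on one low-adenine YES plate, and read it after four days at 30 °C.

2. Screen under those conditions. If clr4∆ is clearly pinker than the ade6+ strain, pick its shade. Otherwise, take all pale colonies.

3. Save whiter colonies separately. They can reveal other silencing factors, but some keep subtelomeric heterochromatin. A colony can even be white with a silent reporter, when misplaced heterochromatin shuts off a gene needed for pigment.

4. Restreak candidates beside the controls and check growth on rich medium. Start with healthy isolates, but keep the slow or temperature-sensitive ones, which may be real silencing mutants. Avoid ranking by growth without adenine, where chaperone mutants can outgrow clr4∆.

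5. Confirm desilencing by reporter RT-qPCR, because not every pink is a true hit.

6. Measure tlh or cenH transcripts, which rise strongly with general heterochromatin loss. Include clr4∆ and an RNAi mutant. RNAi mutants are also pink but usually keep both loci silent, though they sometimes express tlh.

7. Run H3K9me2 ChIP at dg and tlh, relative to act1. Complete loss leaves background signal at both. RNAi mutants keep about a third to half of the wild-type dg signal and retain the mark at tlh.

Sequence first the confirmed isolates that have lost the mark at both sites.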